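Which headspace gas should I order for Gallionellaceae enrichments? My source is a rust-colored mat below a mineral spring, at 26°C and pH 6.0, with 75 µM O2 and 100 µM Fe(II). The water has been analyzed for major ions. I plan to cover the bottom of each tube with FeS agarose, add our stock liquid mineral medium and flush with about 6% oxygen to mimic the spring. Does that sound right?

Start with ordinary air, and change the bottom of the tube. Your cells will sink along with the oxides they make, and in your layout they can only land on FeS, where oxygen is close to zero. They need a ledge free of FeS. Even there, oxygen is much lower than at the surface, so 6% would probably leave them short. Suspending them in soft gel would also give them much less O2 and Fe(II) than your spring does.

First, replace the stock medium with one matching the spring's sodium, potassium, magnesium and calcium, using conductivity as a check. Provide vitamins, trace metals, 0.2 mM ammonium and 0.3 mM phosphate. Once it is autoclaved, bring pH and alkalinity to spring values with bicarbonate and CO2.

Next, let 1–2 mL of sterile 0.5% agarose medium gel for half an hour in each 10 mL screw-cap tube. Autoclave a 1:1 blend of FeS suspension and medium containing 1.3% agarose. Lean the tube at 45° and let 0.5–0.8 mL solidify against one wall, so that some base remains exposed as the ledge. Top with 4 mL of agarose-free medium.

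Monitor sterile tubes for a fortnight with an oxygen microelectrode and a colorimetric iron assay, sampling at the ledge. Your targets are 75 µM O2 and 100 µM Fe(II), and plug size and liquid depth are the things to vary. The settling account is inferred from chemical profiles, and few sites have been tried, so do make these measurements.

Then add 100 µL of mat diluted 10^-4 to 10^-6 and incubate unlit at 26°C for 14 days. Run qPCR on ledge deposits, dividing Gallionellaceae by total bacterial 16S copies. The most dilute tubes may well score highest. Carry the winner through three or four rounds of dilution to 10^-7, confirm purity, and compare it with the mat's lineages, since the commonest may escape you.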